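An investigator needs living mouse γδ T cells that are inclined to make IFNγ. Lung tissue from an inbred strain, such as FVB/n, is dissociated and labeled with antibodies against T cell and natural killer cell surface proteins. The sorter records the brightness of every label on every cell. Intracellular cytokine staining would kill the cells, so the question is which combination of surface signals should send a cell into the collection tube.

In FVB/n, select on CD27 and accept any level of NK1.1. This rule follows from how a gate gets its contents.

A sorter sees surface protein, which is only correlated with function. Let p be the IFNγ-biased share of γδ cells, a the chance that such a cell passes a gate, and b the chance that any other γδ cell passes. Then:

Purity = pa / [pa + (1 − p)b].

Purity exceeds p only when a exceeds b. For NK1.1 this holds in C57BL/6J, where the marker favors CD27⁺, IFNγ-biased cells. In FVB/n it favors CD27⁻, IL-17-biased cells, so the inequality turns around. Lung makes matters worse, because p is already small and the NK1.1-rich Vγ6⁺ subset is the largest. Even flawless staining will then probably deliver mostly unwanted cells.

Adding NK1.1 after CD27 necessarily costs yield, and it may preferentially retain Vγ6⁺ cells that slipped through. NKG2D fails the same inequality in both strains. The procedure follows:

1. Pool enough tissue, allowing roughly 5,000 sorted γδ cells per lung, a minority of them CD27⁺.
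2. Identify live, single lymphocytes bearing CD45, CD3 and TCRδ.
3. Locate the CD27 threshold using a fluorescence-minus-one control.
4. Collect everything above it, and retain the cells below as an IL-17-biased reference.
5. Verify that CD3-bright, PD-1-high events, which suggest Vγ6⁺ carryover, are rare.
6. Plot any additional candidate, such as Ly6C, against CD27 in the actual strain and tissue, preferably alongside C57BL/6J.
7. Treat samples of accepted and excluded cells with PMA, ionomycin and brefeldin A for three hours, and stain for IFNγ and IL-17A. Adopt the extra gate only if its purity repays its losses.

Support for the reversal is limited, and other backgrounds need their own pilot. Neither NK1.1 fraction within FVB/n CD27⁺ cells is known to secrete more IFNγ. CD27 itself only enriches, and some CD27⁻ cells express Ifng too.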